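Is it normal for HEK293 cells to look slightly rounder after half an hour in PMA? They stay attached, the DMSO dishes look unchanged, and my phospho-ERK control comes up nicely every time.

Yes, that's normal. PMA activates PKC, which remodels actin and adhesions, so HEK293 cells often round slightly within half an hour. With the cells still attached, unchanged DMSO controls and reliable phospho-ERK, you can carry on as you are. Just add washes gently down the side of the dish, since rounded cells lift more easily.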